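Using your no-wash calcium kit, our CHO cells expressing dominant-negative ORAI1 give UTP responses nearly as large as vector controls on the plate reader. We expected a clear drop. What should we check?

Most likely you're measuring the initial UTP peak, which comes mainly from ER calcium release and should survive ORAI1 inhibition. The expected drop is in the sustained phase. I'd check these in order.

1. The analysis may be missing calcium entry. Record for five minutes and compare the plateau or area under the curve from about 60 seconds after addition. Make sure the buffer contains 1 to 2 mM calcium. If vector cells return straight to baseline, there is little sustained entry to lose.
2. Too few cells may express the mutant. A plate reader averages the whole well, so untransfected cells can hide a strong block. Check the fraction expressing your tag and its membrane localization, then sort or select if needed. Confirm the construct too, as E106Q is a more dependable dominant negative than R91W.
3. The response may be saturating. Run UTP from about 0.1 to 100 µM and compare near the EC50. Ionomycin should give a clearly higher signal. If it doesn't, check for detector clipping and lower the gain, or use less UTP if the dye is saturated.

The quickest decisive experiment is calcium add-back. Load as usual, then replace the loading solution with nominally calcium-free buffer just before reading. Record a baseline, add 1 µM thapsigargin, wait ten minutes and restore calcium to 2 mM. Exchanging the solution removes any background quencher, so either reset the gain or, if the formulation allows, prepare the reagent in calcium-free buffer. Keep probenecid present if you normally use it, since CHO cells export dye readily.

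Include wells without thapsigargin and vector wells pretreated with 10 µM GSK-7975A for 15 to 30 minutes, all at matched cell density. Similar release with a much smaller add-back slope means your construct works. If only the drug suppresses entry, suspect expression, and image individual cells to compare tagged cells with their untagged neighbors. If neither does, check the wells without thapsigargin for leak or addition artifacts.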